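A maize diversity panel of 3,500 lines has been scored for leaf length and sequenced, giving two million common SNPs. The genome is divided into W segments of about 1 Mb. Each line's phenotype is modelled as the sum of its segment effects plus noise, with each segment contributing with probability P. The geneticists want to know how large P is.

A hasty fit to every variant could declare almost all segments active. To see why, note that w active segments have likelihood proportional to P^w × (1 − P)^(W − w), so a uniform prior gives Beta(1 + w, 1 + W − w). If surplus SNPs let empty segments fit noise, w rises and P follows. Segment-specific variances make inclusion with tiny effects resemble exclusion, so P barely moves.

Causal positions, however, are independent of marker density. Therefore estimate P with one common variance on about 50,000 evenly spaced SNPs, verify recovery on simulated traits, and hold it fixed when fitting the sequence data.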